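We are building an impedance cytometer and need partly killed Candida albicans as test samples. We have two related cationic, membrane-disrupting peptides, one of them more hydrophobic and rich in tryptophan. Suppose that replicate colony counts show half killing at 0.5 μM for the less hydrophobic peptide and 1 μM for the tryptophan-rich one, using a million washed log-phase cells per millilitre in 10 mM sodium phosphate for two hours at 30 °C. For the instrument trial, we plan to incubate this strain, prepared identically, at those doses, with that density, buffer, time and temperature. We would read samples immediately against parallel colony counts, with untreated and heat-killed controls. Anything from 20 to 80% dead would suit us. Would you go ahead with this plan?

The requirement is a sample containing between 20 and 80% dead cells. The proposed doses come from replicate colony counts on the same strain, under the same conditions, so the question is whether anything relevant changes between calibration and use.

Cationic peptide activity is sensitive to salt, growth phase and the amount of peptide available per cell. Any of these could shift a half-killing dose substantially, but buffer, preparation and density are all matched. The tryptophan-rich peptide might be lost more readily to surfaces or self-association. Such losses are already included in its measured dose, however, and its greater hydrophobicity gives no reason to override the observed potency. A steep dose response could magnify pipetting errors, but the target is the middle of a wide window, and parallel counts would reveal a miss.

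The main unmeasured belief is that a cell unable to form a colony is also electrically different at two hours. If that is false, the likeliest mechanism is that peptide causes lethal damage through small or transient lesions while the membrane still insulates at the measuring frequency. Alternatively, bound peptide could finish killing after plating. Impedance would then report fewer dead cells than the plates. Against this, both peptides disrupt membranes, and two hours in dilute buffer allows considerable time for permeabilization and ion loss. A detectable change seems more likely than none, although exact agreement with colony counts is not assured.

More importantly, that uncertainty is what the instrument trial exists to examine. Untreated and heat-killed cells will show whether the device separates intact from grossly damaged yeast, and the parallel counts will show how well that distinction carries over to peptide killing. A discrepancy would therefore be informative. Reading immediately also limits further killing between the two measurements.

None of these possibilities justifies changing the preparation, and both samples are very likely to fall within the acceptable range. The trial should go ahead as planned, with 0.5 μM of the less hydrophobic peptide and 1 μM of the tryptophan-rich one.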